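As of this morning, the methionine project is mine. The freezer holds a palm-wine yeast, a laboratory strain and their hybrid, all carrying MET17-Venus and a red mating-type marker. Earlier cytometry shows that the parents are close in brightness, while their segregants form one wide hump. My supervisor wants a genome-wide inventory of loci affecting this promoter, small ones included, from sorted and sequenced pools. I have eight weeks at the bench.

My first impulse is to sporulate once and keep sorting. But that wide hump from similar parents suggests that each holds both up and down alleles. Wherever those lie close together, one meiosis will seldom split them, and the sorter will see a nearly neutral block.

For an equal and opposite pair, the visible share of the effect is 2R, with R the recombinant fraction. After n meioses, R is roughly r(n + 1)/2 for close loci. If the single-meiosis fraction r is 0.03, I see 6% after one meiosis and about 12% after three. Extra sorts create no crossovers, so crossing gets first claim on my calendar.

I'll sporulate the hybrid, isolate spores, mate them at random in bulk, and sporulate again. Then I'll repeat that cycle to reach three meioses. I'll keep the cultures large and avoid selecting on Venus, which could throw out alleles along with their neighbors.

Using the red marker, I'll collect more than a million haploids of one mating type. After correcting Venus for cell size, I'll sort around 100,000 from each outer 5%. Ideally, each pool then gets two more rounds of 20-hour regrowth and sorting toward its own extreme. If I fall behind, those rounds go first.

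I'll sequence the high and low pools, plus controls sampled before and after a sort that disregards Venus. Each variant's allele-by-pool table gives G = 2Σ O ln(O/E), with O observed and E expected counts. Signing G by the frequency difference keeps opposing neighbors distinct when I smooth with a tricube kernel across roughly 40 kb. I'll call local maxima and minima, try absolute cutoffs of 5 and 10, and choose by the estimated false discovery rate, which is control peaks over experimental peaks.

The supporting evidence is narrow, and other groups' outcomes vary. Before trusting my inventory, I'll run an independent replicate and see whether the overlap clearly beats that of permuted peak positions.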